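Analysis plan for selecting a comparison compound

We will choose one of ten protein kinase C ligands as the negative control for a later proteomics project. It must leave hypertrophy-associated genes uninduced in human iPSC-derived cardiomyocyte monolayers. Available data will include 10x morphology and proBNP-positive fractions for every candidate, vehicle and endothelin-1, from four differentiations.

Eligibility will be decided by qPCR of NPPA and NPPB. In one human line, ligands of this class are known to be capable of roughly two- to fivefold induction that imaging misses while still detecting endothelin-1. Choosing by appearance could therefore install an active compound as our baseline and mask real differences in the proteomics.

Candidates will be applied for 24 hours to about 500,000 cells per well in 12-well plates. Each differentiation will include vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1. Failure to detect either stimulus by qPCR will pause selection for troubleshooting.

The two genes will be analyzed separately, since one can rise without the other. We will normalize to ACTB and 18S, compute log2 changes from matched vehicle, and back-transform their 95% confidence limits across differentiations.

A candidate will qualify only with both upper limits below 1.5-fold, a practical first threshold that lacks validation. Reproducible imaging changes will send a candidate to follow-up instead. If none qualifies, we will test further differentiations or candidates before starting proteomics.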